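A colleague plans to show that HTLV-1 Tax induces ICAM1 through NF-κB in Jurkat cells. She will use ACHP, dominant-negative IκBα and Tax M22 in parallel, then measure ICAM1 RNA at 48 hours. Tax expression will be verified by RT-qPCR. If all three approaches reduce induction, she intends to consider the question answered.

The three approaches look independent, but they share a side effect. Tax is stabilized by NF-κB activity, and each of them leaves Jurkat cells with less Tax protein. That happens even with an NF-κB-independent promoter and almost unchanged mRNA, so her expression check would miss it.

Reports from different groups are mixed, which makes her own measurement essential. She should add a quantitative Tax blot, with a loading control, to each of three independent harvests, and confirm inhibition and cell survival. Clear, undiminished bands would let her proceed as planned.

For a reproducible drop, I would try a control that rests on logic rather than a track record. She should dilute wild-type plasmid with empty vector in unblocked cells, check for comparable fractions of Tax-positive cells, and plot ICAM1 induction against Tax protein. Blocked samples well under that curve would support a further role for NF-κB, without eliminating stress or nonspecific effects. Samples on it, or at Tax levels too low to induce ICAM1, would leave the question open.

I recommend going ahead once the blots are added.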